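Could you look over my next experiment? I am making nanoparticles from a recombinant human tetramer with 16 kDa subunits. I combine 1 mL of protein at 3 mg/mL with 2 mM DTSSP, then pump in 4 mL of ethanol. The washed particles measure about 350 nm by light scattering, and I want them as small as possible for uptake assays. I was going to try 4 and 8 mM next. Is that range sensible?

Leave DTSSP out until the particles have formed. Raising it during desolvation can increase diameter, probably because it permanently joins clusters that ethanol has crowded together. Add your ethanol to the protein alone, collect at 15,000 × g for 15 minutes, and sonicate into 1 mL of amine-free buffer. Now crosslink with 5 mM DTSSP for an hour at 4 °C, quench with Tris and wash. This trend is not established across proteins, so run your present recipe alongside, and check recovery in case the unfixed cores dissolve.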